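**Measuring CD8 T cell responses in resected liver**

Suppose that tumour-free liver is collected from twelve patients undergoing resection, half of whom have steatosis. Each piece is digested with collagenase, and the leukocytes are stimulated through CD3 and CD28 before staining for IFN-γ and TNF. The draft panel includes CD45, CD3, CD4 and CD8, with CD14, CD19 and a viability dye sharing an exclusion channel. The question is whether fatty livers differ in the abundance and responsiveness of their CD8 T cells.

A result from this panel could understate both abundance and responsiveness, by a different amount in each patient. Some genuine liver CD8 T cells carry CD14, apparently acquired from myeloid cells, and they are especially strong cytokine producers. Expect somewhat under a tenth, but approaching half in some donors.

Move CD14 to its own channel, keep CD19 in the dump, and block Fc receptors. Gate lymphocytes by scatter, then strict singlets and live, CD45-positive, dump-negative, CD3-positive, CD8-positive, CD4-negative cells. Scatter and CD3 remove the monocytes. Display CD14 last, against a fluorescence-minus-one control, and check that positive events match other CD8 cells in size, CD45 and T-cell receptor staining.

Report the total and both subsets, including unstimulated values. If f is the CD14-positive fraction in freshly stained cells, and p and q are the responding proportions of the positive and negative subsets, the total response is fp + (1 − f)q. A dump reports only q.

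Laboratories disagree on how common these cells are, so measure f in every patient before comparing groups.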